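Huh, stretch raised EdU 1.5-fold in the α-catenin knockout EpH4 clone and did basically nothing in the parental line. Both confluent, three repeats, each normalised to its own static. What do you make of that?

It suggests that stretch gives a growth signal, probably through integrins, FAK and cell spreading, which intact junctions normally oppose. The flat parental response could therefore be two effects cancelling.

That doesn't yet show that the brake depends on tension, since ordinary contact inhibition could also keep the parental cells unresponsive. Compare raw EdU percentages and nuclear densities, because normalising can hide very different baselines. With one clone, a clonal quirk is possible too.

I'd next rescue with full-length α-catenin and repeat at matched density, adding a second clone or siRNA if rescue will take a while. Include a mutant defective in vinculin binding if you can. If it restores contacts but only wild type suppresses the stretch response, you have a much better case for junctional force sensing.

Cancellation may not hold in EpH4, so check by inhibiting FAK before and throughout stretch, static controls included. If it holds, stretch should now lower parental EdU and leave the knockout flat.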